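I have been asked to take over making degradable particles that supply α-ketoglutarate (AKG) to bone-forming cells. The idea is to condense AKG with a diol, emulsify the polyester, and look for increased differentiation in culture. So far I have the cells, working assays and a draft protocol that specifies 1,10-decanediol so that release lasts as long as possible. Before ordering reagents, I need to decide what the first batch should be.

The diol was picked only for slow release, yet my cells will engulf these particles and receive one diol with every AKG. That can reverse the effect, since decanediol particles suppress osteoblast differentiation and amplify macrophage inflammation. I should choose for tolerability, so I'll melt equimolar AKG and 1,8-octanediol at 120 °C under vacuum for 36 hours. Those particles should promote differentiation and barely affect macrophages. The evidence covers just two diols, so I'll test both free diol and finished particles in our own cells.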